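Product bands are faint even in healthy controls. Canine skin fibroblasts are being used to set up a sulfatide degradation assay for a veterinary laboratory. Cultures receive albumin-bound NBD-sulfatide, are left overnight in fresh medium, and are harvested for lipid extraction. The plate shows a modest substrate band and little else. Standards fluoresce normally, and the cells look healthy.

Load with FuGENE HD and extract the overnight medium. Albumin delivers sulfatide relatively poorly, and the products that do form are largely released, leaving little in harvested cells. The cationic reagent probably packages this anionic lipid into complexes that stick to the cell surface.

1. For one subconfluent 35 mm dish, redissolve 5 nmol NBD-sulfatide in 1.5 µL methanol and mix in 1.5 µL FuGENE HD.
2. Add this to phenol red-free culture medium for 6 hours at 37 °C.
3. Wash, chase for 18 hours, and collect the medium.
4. Apply it to conditioned C18, wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry.
5. Redissolve, run beside standards in chloroform/methanol/acetic acid (190:9:1), and scan near 473 nm excitation and 537 nm emission.

Loading may roughly triple or quadruple, but that figure is not established for fibroblasts. Keep albumin dishes alongside while adjusting serum, reagent ratio and complexing time, and judge by survival and uptake per milligram of protein. If bands remain weak, look for fluorescent perinuclear vesicles to confirm that the probe is getting inside.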